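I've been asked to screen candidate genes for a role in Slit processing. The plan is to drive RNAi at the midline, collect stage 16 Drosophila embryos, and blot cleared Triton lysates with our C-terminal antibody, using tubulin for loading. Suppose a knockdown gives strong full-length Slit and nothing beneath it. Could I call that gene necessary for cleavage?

I'd be treating absence from an extract as absence from the animal. That requires the product to follow its precursor into solution, yet a severed piece has its own binding properties and may stay behind. The strong upper band would vouch only for intact Slit. Its fragment could be in the pellet, and I'd be crediting an irrelevant gene with a block in cleavage.

Labs get mixed results with this fragment, and nobody knows why. It can show plainly near 80 kDa without collagenase, or barely show until digestion brings it out near 40 kDa. So its absence alone can't tell me how much Slit is cut, and I need to check how it behaves here.

I'll examine both positions in knockdown and driver-only embryos, and probe for the roughly 150 kDa N-terminal fragment. Finding that would exclude a complete block. If its partner is still missing, I'll blot a hot SDS extract of the pellet and the medium from dissociated embryos, then test for matrix retention by incubating washed cells with and without collagenase. I won't score hits by fragment loss until I can reliably recover it from controls.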